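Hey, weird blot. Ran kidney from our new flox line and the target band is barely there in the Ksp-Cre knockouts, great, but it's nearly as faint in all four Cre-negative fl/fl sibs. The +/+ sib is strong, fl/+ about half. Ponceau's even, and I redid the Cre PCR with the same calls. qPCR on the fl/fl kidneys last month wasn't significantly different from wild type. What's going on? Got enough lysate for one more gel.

Your floxed allele is most likely hypomorphic, reducing expression without Cre. Strong in +/+, half in fl/+ and faint in fl/fl is a dosage series, and you've already checked loading and Cre calls. These are the causes I'd consider, in order:

- A selection cassette may still be present and disrupting the transcript. Check by PCR, and if it's there and FRT-flanked, cross to a Flp deleter. A knockout-first tm1a allele behaves just like this.
- A loxP insertion, even in an intron, or an unintended mutation may be impairing splicing or translation. Run RT-PCR across the floxed region and sequence both the products and the allele. This usually means using another founder or redesigning.
- The allele may have recombined in a Cre-carrying parent's germline, so that apparent fl/fl mice are really fl/deleted. That alone should leave about half the protein, but a deletion PCR on ear DNA is quick, and you can breed from animals without that band.

The qPCR doesn't clear the allele. A nonsignificant difference with few mice can hide a large drop, and one amplicon can read normally from a misspliced or untranslatable message. Look at the actual fold change and where the primers sit.

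I'd save the lysate until those PCRs are back, since four sibs have already replicated the result. Then run +/+ at 100, 50, 25 and 12.5% loading beside fl/+, fl/fl and knockout samples to estimate what remains. Use an antibody to a different epitope if you have one, and keep the membrane whole so you can see truncated products.

For now, don't treat Cre-negative fl/fl mice as normal controls. Include +/+ animals, and collect another expressing organ next time, because the reduction is probably body-wide. When you phenotype, attribute only the extra defect in the knockouts over their fl/fl sibs to deletion by Ksp-Cre. If both are equally affected, the line is still useful as a constitutive hypomorph, but showing that the gene is needed in the kidney itself will take a better allele or a kidney-specific rescue.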